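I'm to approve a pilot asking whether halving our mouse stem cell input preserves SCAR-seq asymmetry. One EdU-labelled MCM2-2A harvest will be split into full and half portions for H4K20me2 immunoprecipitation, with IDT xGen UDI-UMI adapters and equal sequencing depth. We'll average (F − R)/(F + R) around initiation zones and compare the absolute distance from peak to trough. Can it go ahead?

Differences in labelling won't confound this, since all portions share one harvest.

I do see a score built by subtracting one strand from the other, and any such score changes sign if the identities get crossed. These adapters reportedly cross them, reading the nascent strand's complement for unknown reasons. To name the favoured strand, I'd need (R − F)/(R + F), verified against a known bias.

But that error can only damage a conclusion that uses direction. Multiplying a curve by −1 turns its peak into a trough and leaves the distance between them exactly the same. Our comparison is therefore identical under either formula. I'll approve the pilot as written, keep the usual score, and compare the two amplitudes.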